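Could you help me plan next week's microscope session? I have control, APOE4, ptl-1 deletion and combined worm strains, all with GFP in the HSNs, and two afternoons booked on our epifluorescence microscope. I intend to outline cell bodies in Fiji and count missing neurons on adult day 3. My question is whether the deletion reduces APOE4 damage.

Make proximal axon path your main readout, because the deletion alone alters soma appearance. Sterilize all groups with FUdR from mid-to-late L4 so internal larvae cannot distort neurons, and score 80–100 per strain blind. Accept axons running straight ventrally, or anteriorly and then ventrally. Count extra right-angle turns, atypical 45° stretches and anterior hooks as abnormal, and compare abnormal fractions by chi-squared test. Tally blebbing, beading and loss separately, confirming loss without GFP. The evidence is limited, so check both readouts against internal hatching in unsterilized siblings.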